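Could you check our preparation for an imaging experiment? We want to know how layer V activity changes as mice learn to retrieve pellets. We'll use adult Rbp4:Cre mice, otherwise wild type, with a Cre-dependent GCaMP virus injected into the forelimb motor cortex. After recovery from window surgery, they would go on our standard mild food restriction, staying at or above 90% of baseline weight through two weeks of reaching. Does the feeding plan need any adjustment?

Your feeding plan suits these mice. The case that calls for a change is Rbp4:Cre crossed to an activated MEK1 transgene. The driver recombines in liver as well as cortex, and those mutants have enlarged livers. They can also sicken and die under ordinary restriction, although that is known only anecdotally and remains unexplained. For them, one would start with a fast of just 2-4 hours before a daily 5-minute session.

Your animals have normal MEK1, and the only thing Cre turns on is a calcium indicator delivered to the cortex. Cre in their livers has no MEK1 transgene to activate.

Let the mice recover fully from surgery, then take a stable free-feeding baseline weight, allowing for the implant. Introduce the reward pellets in the home cage and begin rationing a few days before shaping. Weigh and inspect each mouse daily, give its ration after imaging, and increase the amount if it approaches your weight limit. Go ahead with your standard restriction as planned.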